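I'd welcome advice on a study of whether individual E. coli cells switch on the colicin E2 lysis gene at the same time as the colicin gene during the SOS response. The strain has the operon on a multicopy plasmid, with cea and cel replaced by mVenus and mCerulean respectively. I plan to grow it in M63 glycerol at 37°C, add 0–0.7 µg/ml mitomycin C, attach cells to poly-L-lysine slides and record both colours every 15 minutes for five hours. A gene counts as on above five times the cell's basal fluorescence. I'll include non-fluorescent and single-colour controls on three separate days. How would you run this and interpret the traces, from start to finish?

I start from what two-colour timing relies on: both proteins must become visible soon after synthesis, in cells that keep making protein. Could unequal maturation create or hide a delay? Both are fast-maturing variants, and in aerated E. coli at 37°C I would expect a difference of roughly ten minutes. That is about one frame or less, against a response unfolding over an hour or more. It would matter for a lag of a few minutes, but could hardly create or conceal one of 30 to 60 minutes. Replacing cel also removes the lysis that would otherwise cut the traces short.

The fivefold threshold assumes comparable baselines. Cyan autofluorescence is higher, and cel is expressed more weakly than cea, so mCerulean could cross later despite starting simultaneously. Strong induction from a multicopy plasmid should keep this modest, but I would subtract autofluorescence and check that each trace's initial upturn gives the same ordering, especially at low doses.

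I would grow cells to early exponential phase, attach them to a light poly-L-lysine coat, and supply warm, aerated M63 glycerol throughout. After a few baseline frames, I would add mitomycin C at, say, 0, 0.1, 0.25, 0.4 and 0.7 µg/ml, and check that untreated cells keep growing. I would use the single-colour controls to confirm channel separation and measure mean intensity per area, since induced cells filament. For each dose, I would report the fractions with both, one or neither reporter on, and each cell's difference in onset time.

The plan should work at its resolution. I expect more cells to respond, and earlier, as the dose rises, with the two colours largely rising together because they share the SOS promoter. I would read differences within one frame as simultaneous at this resolution, and a consistent lag of two or more frames, also visible in the upturns, as a real expression delay.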